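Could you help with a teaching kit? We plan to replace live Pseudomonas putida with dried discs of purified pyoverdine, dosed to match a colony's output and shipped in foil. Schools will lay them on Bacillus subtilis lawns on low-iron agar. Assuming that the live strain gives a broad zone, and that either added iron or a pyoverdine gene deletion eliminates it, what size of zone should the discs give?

You're predicting what one component does alone from what happens when its production is broken. That works only if the break spares everything else, and interconnected functions often fail together. People studying RNA helicases run into this when a mutation meant just to stop ATP use also weakens binding to a partner protein, possibly by altering the enzyme's shape.

Your deletion might similarly remove more than pyoverdine, while your discs would supply pyoverdine alone. The colony's zone would then be an overestimate, and pupils could see hardly any clearing.

I can't give you a diameter. Iron scavengers often do inhibit, but in at least one P. putida strain, stopping pyoverdine synthesis also eliminates a separate antimicrobial activity, and pure pyoverdine acts only weakly on Gram-positive bacteria. The connection may be shared machinery. Your deletion and iron results would show only that the pathway is required.

Before packing kits, check your preparation by HPLC and test doses below, at and above the colony's output on the kit's agar and indicator. Include solvent and iron-saturated discs. Also compare extracts from glucose minimal and casamino acids cultures on that agar, watching for plentiful pyoverdine without inhibition. Build the kit around pyoverdine only if the activity purifies with it and colony-level doses reproduce the broad zone.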